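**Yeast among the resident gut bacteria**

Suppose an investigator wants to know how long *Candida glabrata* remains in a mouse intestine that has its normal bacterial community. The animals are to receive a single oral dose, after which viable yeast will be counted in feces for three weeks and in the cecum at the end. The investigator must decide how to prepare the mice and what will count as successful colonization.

Begin with a small wild-type pilot on unmedicated water. Customary antibiotic treatment would alter the very community in question, and untreated mice can carry this yeast for three weeks at about 10³ colony-forming units (CFU) per gram in the cecum. The pilot is needed because laboratories differ, for reasons that remain unknown. In some, the yeast is gone within two weeks or even days. Persistence is established at one facility for group-housed female C57BL/6J mice and the ATCC 2001 yeast background, and even those strains need checking locally.

Set up a few filter-top cages of acclimated, eight-week-old mice eating standard chow. On day 0, deliver 10⁸ viable cells by gavage, giving separately caged controls buffered saline. Collect individual fecal samples on days 1, 3, 7, 10, 14, 17 and 21, and remove the cecum on the last day. Give most weight to late samples, since early ones may contain inoculum in transit.

Homogenize each weighed sample and spread it on chromogenic Candida agar, undiluted as well as at any dilutions. Then calculate:

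CFU/g = colonies × dilution factor × homogenate volume ÷ (volume plated × sample mass in grams).

For 50 mg in 1 mL, one colony from 0.1 mL represents 200 CFU/g. A successfully colonized animal may therefore give five colonies, and often none after a tenfold dilution. Reducing the buffer or spreading more plates improves sensitivity. Present the proportion of animals still positive beside log CFU/g, so that clearance stays visible.

Loss of a viable inoculum under sensitive plating is a real result. The first fallback is ampicillin at 1 mg/mL in drinking water, which raises carriage but sacrifices the normal community. The main experiment should go ahead on plain water when controls remain negative and most dosed mice hold a plateau through day 21.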